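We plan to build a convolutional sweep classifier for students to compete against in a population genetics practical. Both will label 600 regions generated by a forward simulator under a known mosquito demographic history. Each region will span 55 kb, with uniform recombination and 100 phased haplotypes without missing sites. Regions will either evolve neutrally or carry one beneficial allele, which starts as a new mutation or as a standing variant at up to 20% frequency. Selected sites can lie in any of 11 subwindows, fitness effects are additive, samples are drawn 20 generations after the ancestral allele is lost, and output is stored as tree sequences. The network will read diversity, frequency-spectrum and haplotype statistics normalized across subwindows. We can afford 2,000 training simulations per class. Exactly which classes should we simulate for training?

My first thought is the usual five classes: neutral, hard, soft, hard-linked and soft-linked. I want to see whether this simulator can produce anything that falls outside them.

Would I need partial sweeps? Sampling waits until the ancestral allele is lost, so every sweep is complete. Old sweeps are excluded by the fixed 20-generation delay. Additive effects at a single beneficial site leave no balancing selection, background selection or interference. Demography could mimic a sweep, but the history is known and can be used in every class.

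Could I drop the linked classes? Selected sites can fall in any subwindow, and the shoulder of a hard sweep can resemble a soft sweep. Normalized statistics emphasize where the disturbance lies, so off-center examples teach the network to distinguish selection at the center from selection nearby.

What about the standing variant itself? If it starts rare, only one copy may leave descendants in the sample, making the result effectively hard. Nothing in the design prevents that. However, it creates overlap between existing classes rather than a missing class, and students and network face the same ambiguity if both are scored on how the allele started.

So I would simulate the usual five: neutral, a new-mutation sweep in the central subwindow, a standing-variant sweep there, a new-mutation sweep in one of the other ten, and a standing-variant sweep in one of the other ten. That takes 5 × 2,000 = 10,000 simulations, with linked positions spread evenly and selection strengths and starting frequencies drawn as for the 600 contest regions.

I am confident these classes cover what you will generate. I expect most errors between hard sweeps and soft sweeps from rare variants, and between neutral regions and weak soft or soft-linked sweeps.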